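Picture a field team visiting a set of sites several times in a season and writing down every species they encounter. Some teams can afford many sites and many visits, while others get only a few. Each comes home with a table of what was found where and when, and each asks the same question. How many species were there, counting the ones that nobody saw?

We can answer by padding the table with unseen species and letting an occupancy model switch each one in or out. This is data augmentation, and richness is the number of species switched on.

Now, whose fit converges worst? You would probably pick the team with little data. Yet in JAGS, with a Beta(0.001, 1) inclusion prior, it is the team that found nearly everything. Their switches can change so rarely that richness R-hat climbs past 1.5, sometimes to infinity. Other samplers or priors may behave differently.

So calculate before you interpret. With S sites, J visits, occupancy ψ and detection p, a species goes unseen with probability [1 − ψ(1 − (1 − p)^J)]^S. Average that across the community in a preliminary fit.

When the answer is practically zero, don't trust patience to solve things. Start the switches differently in each chain, examine the richness traces, check community parameters separately, and tell readers if chains stay stuck. Beyond roughly 15–20%, chains usually agree, but the estimate is broad and frequently too large. Take it only as a warning that species may be missing.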